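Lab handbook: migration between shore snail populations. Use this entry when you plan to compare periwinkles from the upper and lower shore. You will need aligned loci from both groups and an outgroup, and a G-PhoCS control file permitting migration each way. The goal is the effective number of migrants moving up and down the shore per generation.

1. Launch three runs with different seeds. In Heliconius and simulated data, both the size and direction of migration change between runs when migrants per generation (Nm) exceed roughly 1. One run cannot reveal whether snails share this problem.
2. Calculate Nm(A to B) = M(A to B) × θ(B) / 4 for both directions within each run. M is mutation-scaled, so you need the recipient's scaled size, θ(B), to obtain migrants.
3. Compare the runs before summarising, because averages conceal conflict. Matching estimates below about 1 can be published with directions and credible intervals.
4. Before claiming direction at higher values, simulate one-way and symmetric migration using your own design and settings. Agreement alone doesn't show that the analysis finds real asymmetry and avoids creating it.
5. Corroborate high exchange with near-zero FST, f4 tests or ancestry tracts, since these don't depend on the chains.
6. For high estimates, unless runs agree and simulations pass, record "Nm > 1, precise amount and direction unresolved."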